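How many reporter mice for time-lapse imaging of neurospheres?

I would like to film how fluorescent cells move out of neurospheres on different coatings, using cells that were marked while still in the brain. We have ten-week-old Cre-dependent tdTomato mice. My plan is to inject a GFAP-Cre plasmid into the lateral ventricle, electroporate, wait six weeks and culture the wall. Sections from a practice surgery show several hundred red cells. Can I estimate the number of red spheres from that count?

Best answer: Cells labeled by electroporation from the adult ventricle lie mostly in the ependymal layer, and essentially none form neurospheres. Your section count therefore cannot predict yield. The likely cause is the delivery route, so neither the GFAP promoter nor six weeks of waiting should help. Expect plenty of unlabeled spheres, plus red clusters that stall at 5-10 cells.

Give tamoxifen to GFAP-CreERT2 reporter mice instead, accepting that deeper astrocytes also recombine. If marking cells inside the brain turns out to be unnecessary, simply transfect cultured sphere cells.

Pilot about three mice. Fix a size cutoff that excludes small clusters, and passage red spheres to confirm self-renewal. Calculate p, the labeled fraction of full-sized spheres, and then use:

Mice needed = red spheres wanted / (p × spheres per mouse).

The evidence rests on small groups and one electroporation protocol, so you could test yours alongside, confirming delivery in parallel sections. If none of N spheres is red, p is below roughly 3/N with 95% confidence, ignoring variation between animals. Switch methods at that point.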